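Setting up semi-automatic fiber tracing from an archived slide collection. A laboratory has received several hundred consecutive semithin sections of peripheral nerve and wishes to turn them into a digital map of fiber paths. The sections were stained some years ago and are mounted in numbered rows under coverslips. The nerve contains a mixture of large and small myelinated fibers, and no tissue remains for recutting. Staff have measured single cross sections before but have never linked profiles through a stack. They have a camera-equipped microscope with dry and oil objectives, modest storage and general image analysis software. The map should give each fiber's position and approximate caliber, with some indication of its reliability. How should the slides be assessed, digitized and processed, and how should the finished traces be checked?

Begin with a pilot of 30 to 50 consecutive sections, carried through to checked traces. First inventory the slides, confirming order, section thickness, losses, folds and fading. Since the tissue is irreplaceable, try a green filter for weak contrast before considering restaining.

Photograph a dry overview, then use oil at about 0.1 to 0.2 µm per pixel, with fixed exposure, background correction and 10 to 15% tile overlap. Image and trace every section, even for a map of paths. Tracers that carry a seed forward easily lose axons under about 4 µm across gaps, so skipping can mean more corrections despite fewer images. Before skipping any to save space, compare total corrections on the same pilot fibers at both spacings. Losslessly compressed 8-bit grayscale files with zero-padded names keep storage manageable. A dry 40x objective is sufficient if the pilot shows it retains the small fibers.

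Stitch and align in Fiji's TrakEM2, rigidly first, adding gentle elastic correction only where needed. Segment axon interiors by thresholding, or with ilastik if staining varies. Link profiles by overlap, position and size, for example in TrackMate, and review ambiguous matches manually. Measure caliber on unwarped images, using the minor diameter for oblique profiles and stating whether myelin is included.

To check the map, trace backward and have a second person follow about 50 randomly chosen fibers blind, covering all sizes. Flag merges, jumps and sudden caliber changes. Report agreement by size class, and grade each fiber by its gaps and corrections, ending uncertain tracks rather than guessing.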